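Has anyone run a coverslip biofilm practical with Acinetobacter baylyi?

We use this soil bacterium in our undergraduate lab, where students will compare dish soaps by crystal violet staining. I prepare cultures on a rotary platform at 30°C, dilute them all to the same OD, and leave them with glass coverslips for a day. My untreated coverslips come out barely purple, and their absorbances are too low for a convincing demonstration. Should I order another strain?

Best answer: Try taking your starters off the platform before you order anything. In the related species A. baumannii, starters grown without shaking give much heavier biofilm on glass after 24 hours at 37°C. Diluting to the same OD seems as though it should make cultures equivalent, but their growth history carries over. That benefit is not established for your species or temperature, so treat it as something to test.

Set up at least three independent pairs of starters from fresh colonies. Keep one of each pair still and shake the other, matching the medium, vessel, volume and temperature. After about 24 hours, mix them and dilute each straight to OD600 0.05. Grow your coverslips as usual, including sterile blanks.

Dry the coverslips, stain with 0.04% crystal violet for 20 minutes, wash, extract with 33% acetic acid, and read at 600 nm. Subtract the blank and divide the static signal by the shaken signal. If the ratio is consistently well above one, give the whole class static starters. If both remain faint, trying another strain is reasonable.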